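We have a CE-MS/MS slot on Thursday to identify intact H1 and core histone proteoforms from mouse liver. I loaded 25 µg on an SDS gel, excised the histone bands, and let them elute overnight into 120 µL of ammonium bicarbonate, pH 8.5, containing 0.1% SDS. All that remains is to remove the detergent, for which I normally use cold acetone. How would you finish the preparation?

Use trichloroacetic acid for this sample. In basic SDS eluates, acetone precipitation can make H1 undetectable and produce false proteoforms spaced by +98 Da, and you cannot count on cold or haste to stop it. Add 40 µL of 100% (w/v) trichloroacetic acid dropwise to reach 25%, which retains H1 in a redissolvable pellet. After 30 minutes on ice, spin at 10,000 × g for 10 minutes at 4 °C. Save your cold acetone for two brief washes of that acidic pellet, and remove it completely before adding basic buffer. Evidence is limited, so verify with a five-histone standard.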